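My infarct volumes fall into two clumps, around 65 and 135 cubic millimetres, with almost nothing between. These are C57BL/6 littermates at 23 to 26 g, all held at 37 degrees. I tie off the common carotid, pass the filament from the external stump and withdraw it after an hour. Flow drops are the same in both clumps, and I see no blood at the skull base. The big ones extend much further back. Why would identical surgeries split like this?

The likeliest cause is your common carotid tie combined with variation in the posterior communicating arteries. In C57BL/6 mice these are often tiny or absent, and they differ between littermates and even between sides. With the carotid closed, a mouse with a good communicating artery supplies the posterior cerebral artery from the basilar, while one without also loses hippocampus, thalamus and posterior cortex, which can roughly double the lesion. Your Doppler probe sits over middle cerebral territory, so it reads the same in both.

The other candidate is the filament itself. A long silicone coating can block the posterior cerebral origin even with the carotid open, so a mixture of coating lengths or insertion depths could split the results.

Start by checking your existing sections for hippocampal and thalamic damage, and sorting volumes by filament, batch and surgery day. Then, in the next few mice, perfuse with ink in gelatin at the endpoint and grade the communicating artery on the stroke side, blind to lesion size. Poor vessels in the large group would confirm it. A second Doppler probe over posterior cortex can also reveal the difference during surgery.

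For the next run, I would make three changes together:

1. Leave the common and internal carotids open throughout occlusion, since even a temporary tie can cause posterior infarcts. Control bleeding by tensioning sutures on the external stump.
2. Tie the pterygopalatine artery until withdrawal, or its collateral flow can leave the ischaemia too mild. Look for a Doppler drop of over 80%.
3. Use a short coating of about 1.5 mm, keep the tip diameter that currently gives you good occlusion, and mark the shaft so that depth is consistent.

Keeping the carotid open may not help in every lab, so pilot this in six to eight mice and check the posterior sections. The mean volume will probably fall.

If the split persists, distal MCA occlusion avoids the posterior circulation, provided a mainly cortical lesion suits your question. For the data you already have, show individual points and keep both clumps, because excluding on infarct size would bias any treatment comparison.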